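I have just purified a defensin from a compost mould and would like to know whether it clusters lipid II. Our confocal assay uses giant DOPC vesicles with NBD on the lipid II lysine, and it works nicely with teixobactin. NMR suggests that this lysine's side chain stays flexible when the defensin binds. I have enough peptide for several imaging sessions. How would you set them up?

Move the NBD to the distal end of the undecaprenyl tail, and back up the imaging with a dye-free measurement. A flexible side chain can hang from a tightly bound backbone, so your defensin may still use the stem. In that case a lysine dye could erase the clustering altogether. Teixobactin leaves the stem free and would give you no warning.

Make omega-azido lipid II enzymatically and attach NBD-alkyne by copper-catalysed click chemistry, keeping the whole headgroup native. Put about 0.4 mol% into your vesicles and image them at 488 nm, with and without defensin. Should they stay uniform, compare both dye positions and check binding against native lipid II, remembering that a probe can bind yet fail to assemble.

Reserve peptide for atomic force microscopy on supported bilayers with 1 mol% native lipid II and on lipid II-free controls. This matters because support for tail labelling is still slim, and some ligands engage the tail. Before relating anything to bacteria, titrate the defensin in 1:1 DOPC/DOPG, both with and without 1 mM calcium.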